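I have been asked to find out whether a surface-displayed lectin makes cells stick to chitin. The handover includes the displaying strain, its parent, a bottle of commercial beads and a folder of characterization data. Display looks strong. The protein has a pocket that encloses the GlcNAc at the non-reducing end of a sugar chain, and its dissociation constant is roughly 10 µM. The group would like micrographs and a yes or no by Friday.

What will a cell actually touch? Mostly it will meet the sides of long chains, which this pocket cannot grip. Each chain offers one usable end, perhaps hidden in crystalline material. Avidity needs several within reach, so beads that are merely rinsed could stay bare even with a good lectin.

I therefore need to cut new ends with chitinase first, saving some uncut beads for comparison. A Trichoderma viride preparation supplies both endo- and exochitinases. I have no validated dose, so I will try 0.1–1 mg/mL at pH 6 and 25 °C, pulling samples at 15, 60 and 240 minutes. Thorough washing afterwards should remove competing sugars. I want the lightest treatment that leaves whole beads and separates the strains.

Both strains will go onto both kinds of bead. After two washes, I will calculate attached/(attached + free) over about ten fields, without crediting cell clumps as adhesion.

End scarcity is an inference from one lectin and one bead source. My uncut sample will show whether digestion matters for our bottle.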